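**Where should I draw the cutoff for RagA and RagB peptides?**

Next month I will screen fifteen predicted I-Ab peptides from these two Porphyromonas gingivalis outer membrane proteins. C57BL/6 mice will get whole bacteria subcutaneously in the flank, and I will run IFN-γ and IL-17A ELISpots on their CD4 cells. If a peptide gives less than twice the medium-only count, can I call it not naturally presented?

**Best answer**

Spots appear when immunization has expanded enough specific cells for some to land in your well and secrete cytokine. A count therefore reflects priming as well as presentation. In C57BL/6 mice, subcutaneous P. gingivalis can leave recall negative for an I-Ab epitope whose tetramer finds cells after oral colonization. Admittedly, the basis is one gingipain peptide, without a control showing that priming succeeded. Still, no cutoff turns your low count into proof of absence.

Put the peptides in the syringe instead. Split yours into pools of nine and six, and inject 100 µg of each peptide subcutaneously with 25 µg LPS in incomplete Freund's adjuvant. Include adjuvant-only animals.

At day 12, restimulate CD4 cells plus irradiated splenocytes with trios of peptides (25 µg/ml each) or killed bacteria (1 × 10^8 CFU equivalents). Read at 46 hours. The bacterial wells matter because peptides can skip processing and stimulate cells that never recognize the microbe.

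Where both respond, immunize fresh mice with the positive trio, test its members singly beside bacteria, and advance the Rag peptides that pass both.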